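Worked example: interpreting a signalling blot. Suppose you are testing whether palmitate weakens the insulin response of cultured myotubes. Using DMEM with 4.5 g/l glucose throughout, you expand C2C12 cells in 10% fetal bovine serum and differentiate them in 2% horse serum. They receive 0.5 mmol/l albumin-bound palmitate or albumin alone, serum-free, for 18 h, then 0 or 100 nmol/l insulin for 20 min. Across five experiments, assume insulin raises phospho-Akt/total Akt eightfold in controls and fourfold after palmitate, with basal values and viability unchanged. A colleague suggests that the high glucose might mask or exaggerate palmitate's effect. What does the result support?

The straightforward reading is that palmitate weakens insulin signalling to Akt. Stimulation falls from eightfold to fourfold, and because basal values are unchanged, this reflects a lower stimulated signal. Normalising to total Akt accounts for the amount of Akt loaded, and unchanged viability argues against cell death as the cause.

Could the glucose undo this? At 4.5 g/l, or 25 mmol/l, it is roughly five times the normal fasting blood concentration, and prolonged high glucose can dampen insulin responses. To create a false difference, however, it would have to differ between the groups, and both have had the same standard C2C12 medium throughout. To hide the effect, it would have to leave little insulin response to lose, yet controls respond eightfold and the reduction is clearly visible. The exact size might differ in another medium, as it might at another insulin dose, but palmitate would still be the cause of the difference measured here.

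The straightforward reading therefore holds. In these myotubes, 18 h of 0.5 mmol/l palmitate halves the phospho-Akt/total Akt level reached with 100 nmol/l insulin, supporting the conclusion that palmitate impairs insulin signalling at or upstream of Akt.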